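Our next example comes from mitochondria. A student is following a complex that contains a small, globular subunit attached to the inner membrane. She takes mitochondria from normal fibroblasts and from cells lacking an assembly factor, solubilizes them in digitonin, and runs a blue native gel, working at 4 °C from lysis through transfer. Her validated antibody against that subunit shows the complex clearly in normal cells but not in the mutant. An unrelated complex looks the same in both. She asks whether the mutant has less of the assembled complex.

A band on this kind of blot appears when a complex survives extraction, enters the gel and binds antibody after transfer. So before we give a missing band a biological meaning, we ask whether the handling could have removed it.

For a membrane-associated protein, one candidate is boiling in SDS sample buffer. That can abolish the signal even when the protein is small, globular and soluble without detergent. We don't know how common this is, which is why you run heated and unheated portions side by side when a boiled sample comes up empty.

Now, what temperature did she work at? Four degrees, throughout. Nothing was boiled, so she has no heat loss to investigate, and adding a boiled lane would simply take apart the complex she wants to measure.

She can read her blot in the ordinary way. She confirms even transfer, repeats with independent preparations, and compares the signal with that of the unrelated complex. If the pattern holds, she reports that the assembled complex is reduced to below her detection limit in the mutant.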